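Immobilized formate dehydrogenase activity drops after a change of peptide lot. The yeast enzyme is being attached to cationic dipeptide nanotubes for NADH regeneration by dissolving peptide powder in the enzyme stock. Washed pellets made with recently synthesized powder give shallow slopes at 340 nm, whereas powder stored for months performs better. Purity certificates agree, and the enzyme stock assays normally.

**Suspect inhibition by unassembled peptide.** Stored powder can already contain nanotubes, exposing the enzyme to less monomer. Purity analysis misses this difference, and aging is too erratic to serve as a remedy.

**Check the cause.** The effect is known for RubisCO with a few related peptides, so test your dehydrogenase alone, with fresh monomer, and with isolated tubes at equal peptide concentrations. Examine both lots by electron microscopy.

**If only monomer inhibits, keep it away from the enzyme.**

1. Prepare 10–20 mM peptide in a compatible buffer at a pH where the enzyme will be negatively charged. Leave the enzyme out.
2. Sonicate briefly and allow three days at room temperature.
3. Centrifuge for one hour at about 400,000 g and 4 °C. Discard the supernatant, because monomer remains even after assembly.
4. Resuspend in fresh buffer, add enzyme, and hold at 4 °C for 16–20 hours.
5. Pellet, resuspend, and divide total activity by that of a matched free-enzyme control.

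**If recovery stays low, look for other losses.** Active supernatant indicates incomplete binding. A pellet after five minutes at 8,000 g suggests precipitation, so reduce the enzyme load.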